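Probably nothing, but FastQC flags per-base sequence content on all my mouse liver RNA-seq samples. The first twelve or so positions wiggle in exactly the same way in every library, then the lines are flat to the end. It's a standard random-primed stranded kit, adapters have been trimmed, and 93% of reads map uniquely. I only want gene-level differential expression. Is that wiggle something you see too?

That wiggle is normal for random-primed RNA-seq, and you can carry on with the analysis. Random hexamers don't prime equally well at every sequence, so reads start at some sequences more often than others, which skews the first twelve or so positions. FastQC expects even base composition along the read, so it flags nearly every library made this way.

An identical pattern across samples, flat lines afterwards and 93% unique mapping all point to healthy libraries. Because you compare each gene with itself across samples, the shared bias largely cancels. There's no need to clip those bases, as they are real transcript sequence and removing them doesn't change which fragments were captured.

Your time is better spent on these steps:

- Confirm strandedness with RSeQC's infer_experiment.py. Most dUTP kits are reverse stranded, which means -s 2 in featureCounts.
- Check that the fraction of reads assigned to genes is similar across samples, typically around 70% or more for poly(A) libraries.
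- Give raw counts to DESeq2 or edgeR, and look at a PCA of the transformed counts for outliers, swaps or batch effects.

If FastQC also flags duplication or overrepresented sequences, that is common in liver, where albumin and a few other transcripts are extremely abundant. Keep those duplicates unless you have UMIs.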